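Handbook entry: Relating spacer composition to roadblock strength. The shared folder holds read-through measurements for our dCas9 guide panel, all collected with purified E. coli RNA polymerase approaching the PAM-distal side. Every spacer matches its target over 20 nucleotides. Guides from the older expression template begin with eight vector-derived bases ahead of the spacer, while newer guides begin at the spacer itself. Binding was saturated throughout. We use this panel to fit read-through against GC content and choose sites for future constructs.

Remake the older guides without their leader before fitting GC content.

1. Check what each leader can pair with. An unpaired 5′ tail raises read-through despite saturated binding, probably by helping the RNA–DNA hybrid start peeling. Extensions that pair with the displaced DNA strand bridge the bubble and lower it.
2. Measure a few spacers with and without the leader. Evidence for the tail effect is thin, so no standard correction exists.
3. Fit only guides with matching 5′ designs. Otherwise, weakness caused by the leader may be blamed on spacer composition.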